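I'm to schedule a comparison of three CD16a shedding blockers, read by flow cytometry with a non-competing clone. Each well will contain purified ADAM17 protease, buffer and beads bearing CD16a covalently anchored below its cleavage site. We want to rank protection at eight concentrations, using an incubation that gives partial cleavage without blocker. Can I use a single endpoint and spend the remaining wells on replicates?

An endpoint treats what remains as a record of one removal process, which fails if replenishment or a second exit differs between groups. That is probably why tumour NK cells and macrophages can lose CD16a under effective cetuximab and blocker treatment, and why mouse studies should look for rescue on blood NK cells.

For that to happen, though, something must make the receptor or take it away by another route. My wells have no cells. Beads neither synthesise nor internalise anything, so signal lost on adding protease reflects cleavage.

One endpoint will do. I'll run each concentration in triplicate, with the usual no-protease and no-blocker wells, and repeat on three days. Then I'll scale median fluorescence between those controls and rank the blockers by the concentration giving half-maximal protection.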